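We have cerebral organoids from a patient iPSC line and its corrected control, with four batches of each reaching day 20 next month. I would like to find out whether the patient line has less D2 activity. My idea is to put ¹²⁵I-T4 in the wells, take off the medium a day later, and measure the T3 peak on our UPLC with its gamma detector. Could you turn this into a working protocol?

Measure D2 in sonicated organoids, with unlabeled T3 in the reaction. At this precursor-rich stage, medium can lack detectable T3 even when D2 is active, so both lines could look deficient. The cells may hold on to their product, although that is unproven, and D3 may degrade it.

Harvest several pools per batch on exactly day 20, since activity changes quickly with age. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA, and 0.25 M sucrose. Save some for a protein assay, then add dithiothreitol to 20 mM.

Start with 200 µL reactions containing 50–100 µg protein, 100,000 cpm freshly purified outer-ring tracer, 1–2 nM T4, and 10 nM unlabeled T3, which shields the labeled product from D3. Incubate for 1–3 hours at 37°C beside tissue-free blanks. Add two volumes of cold methanol, spin, dilute the supernatant with 20 mM ammonium acetate, and inject.

Enzyme capacity is 2 × blank-subtracted T3 fraction × pmol T4 ÷ (mg protein × hours), where the doubling covers label lost as iodide. Confirm linearity and under 20% T4 consumption in a pilot, then compare batch means.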